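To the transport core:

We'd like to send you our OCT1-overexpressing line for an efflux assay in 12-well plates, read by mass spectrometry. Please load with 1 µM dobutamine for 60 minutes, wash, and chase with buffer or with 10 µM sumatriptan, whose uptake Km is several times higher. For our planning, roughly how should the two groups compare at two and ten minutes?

Thanks for the details. Your chase introduces a second user of a limited facility, and in such arrangements the first user often loses out. Enzymes anchored together on yeast fat droplets, for instance, can make less product than the best one anchored alone, probably for want of surface.

Your limited facility is OCT1. Outside occupancy suggests a slight acceleration by exchange, but imported sumatriptan may build up and compete with departing dobutamine. The site is unproven, though the direction is known for this pair, and the occupancy estimate gets it backwards.

Expect sumatriptan to inhibit efflux, leaving about twice as much dobutamine as in buffer at both times. Neither a dose below Km nor a negative uptake-inhibition test implies a small effect. The evidence is limited, so treat twofold as a starting estimate. Since the gap opens early, we suggest adding zero and 30-second samples, plus five minutes, and reporting treated-to-buffer ratios. Please send empty-vector cells too, so that we can check the dependence on OCT1.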